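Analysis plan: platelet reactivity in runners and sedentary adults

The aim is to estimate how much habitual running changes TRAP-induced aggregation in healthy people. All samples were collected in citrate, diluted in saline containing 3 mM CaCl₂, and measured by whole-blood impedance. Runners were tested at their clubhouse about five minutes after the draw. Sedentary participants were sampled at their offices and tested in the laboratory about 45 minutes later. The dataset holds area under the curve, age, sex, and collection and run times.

A direct comparison would credit running with a reduction that handling alone could produce. With calcium diluent, five-minute TRAP responses run about 30% below rested ones. Plain saline gives its full response immediately and appears to be the stronger choice that early.

Because delay coincides with group, regression cannot separate them. We will resample runners at 45 minutes with calcium before estimating any effect. Should immediate testing be unavoidable, both groups will be retested at five minutes in plain 154 mM NaCl. As evidence is limited, we will first compare both diluents on split samples at both delays.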